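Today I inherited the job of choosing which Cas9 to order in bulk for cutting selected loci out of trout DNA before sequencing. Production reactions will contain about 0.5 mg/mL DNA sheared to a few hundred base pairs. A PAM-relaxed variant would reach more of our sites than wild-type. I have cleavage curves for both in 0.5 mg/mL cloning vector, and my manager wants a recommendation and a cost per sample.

The cost depends on how much target gets cut in trout DNA, and the vector curves cannot tell me that. Weight for weight, sheared genomic DNA can be a much stronger inhibitor. Near our loading, wild-type might rise almost as promptly as in plasmid and then level off at around a fifth of the target. A relaxed variant that is merely slow in plasmid might yield nothing I can see. Pricing a longer incubation from those rates could commit us to an unusable enzyme.

Here is what I need to do before ordering.

1. I will react each enzyme with equimolar target and use the endpoint to estimate its active fraction. If only half works, that affects both the available excess and the price.
2. I will give our own sheared trout DNA a dose series of 0, 0.01, 0.05, 0.2 and 0.5 mg/mL, with a separate vector series to connect to the old data. The decision rests on this step.
3. I will mix 10 nM labeled target with the background, start with 100 nM ribonucleoprotein, and sample from seconds to two hours. Where nothing appears, I will reduce the DNA before trying longer times.
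4. I will fit the fraction of all target cleaved to Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), or one term if that is all the data support. Amplitudes stay free, since endpoint normalization would erase the yield we are paying for. Blank reactions become detection limits.
5. I will repeat with a second guide and look for reduced target binding in a gel shift with inactive Cas9, which would support sequestration.

My expectations come from commercial salmon sperm DNA and a single plasmid, and the mechanism is unsettled, so only the trout measurements go into the budget. For each enzyme, I will find the highest loading that meets our yield requirement and cost the reaction volume it implies. If the variant needs too much dilution, I will recommend wild-type wherever a suitable PAM exists.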